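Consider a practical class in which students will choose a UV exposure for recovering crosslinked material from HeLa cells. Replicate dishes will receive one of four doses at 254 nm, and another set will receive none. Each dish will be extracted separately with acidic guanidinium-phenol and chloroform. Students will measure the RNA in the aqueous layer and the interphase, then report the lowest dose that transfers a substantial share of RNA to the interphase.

The adequacy of a control depends on the claim it must support. When phase separation is used to identify RNA-binding proteins, an unirradiated sample is insufficient, because certain proteins become more abundant after UV even though no RNA can be detected on them. Those experiments call for lithium chloride purification and a test of whether RNase alters the protein's migration.

This class measures RNA and draws conclusions only about its location. Free protein in the interphase has no bearing on that conclusion, so the conventional comparison is appropriate. The procedure is as follows.

1. Grow all dishes to similar density. Rinse with cold buffered saline and drain them, so that medium does not absorb the light.

2. Irradiate with the lids off at a fixed distance from the lamp. Handle the zero-dose dishes identically, apart from exposure.

3. Lyse each dish in the same volume of guanidinium-phenol, and reserve a measured portion for determining total RNA. Add chloroform to the rest, mix and centrifuge.

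4. Collect the aqueous layer. Re-extract every interphase the same number of times to release trapped free RNA, pooling the aqueous layers from each dish.

5. Precipitate the interphase material and digest it with proteinase K to release crosslinked RNA. Treat the reserved lysate likewise, then purify RNA from all fractions and remove DNA.

6. Quantify with an RNA-selective dye. Check that the two fractions roughly account for the total, and examine RNA integrity, since heavy irradiation damages RNA.

7. Divide interphase RNA by the sum of interphase and aqueous RNA. Plot this share against dose, showing the replicates and using the unexposed dishes as the baseline.

A reproducible rise above that baseline shows that UV transfers RNA to the interphase. Students should select the lowest dose that gives the yield they need with acceptable integrity, and use it for the rest of the course.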